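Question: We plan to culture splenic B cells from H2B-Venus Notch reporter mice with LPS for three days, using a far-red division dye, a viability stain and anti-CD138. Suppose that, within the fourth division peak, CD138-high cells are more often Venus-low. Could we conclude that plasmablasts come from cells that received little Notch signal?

Best answer: Extra proliferation is the obvious objection, but staying within one peak disposes of it. You are, however, reading history from a stored label in cells that are changing identity. A new state may keep that label less well, so equal pasts can leave unequal traces. Here, differentiation could remove Venus, making descendants of signaled cells look unsignaled.

In B cells, H2B-Venus is not a record that fades only by dilution. At equal division number, the low fraction rises with CD138, though the mechanism is unsettled. Also, about half of marginal zone cells start dim despite high levels of the Notch target Hes1, and these appear more primed to differentiate. Your conclusion therefore wouldn't follow.

Measure Hes1 or Dtx1 in bright and dim fractions, remembering that other pathways also regulate them. Then culture sorted bright and dim founders separately. Compare background-subtracted Venus after n divisions with the starting value divided by 2^n, wherever that prediction exceeds background. A shortfall would suggest extra loss.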